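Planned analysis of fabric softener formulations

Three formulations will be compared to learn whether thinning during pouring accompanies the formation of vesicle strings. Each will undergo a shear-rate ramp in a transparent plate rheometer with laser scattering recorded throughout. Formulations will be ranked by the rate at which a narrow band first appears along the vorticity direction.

Ranking will wait until the band's source is established, because a blemish rotating into the beam could pass for the onset of strings. Before each ramp, we will image the unloaded fixture at several lower-plate orientations spanning a full turn, with optical settings unchanged. One clear orientation cannot vouch for the others. If bands occur, we will clean and repeat, then omit any still-affected sectors from all three formulations' azimuthal profiles. An onset will count only for bands that are absent from every blank and recur reproducibly with shear after cleaning and reloading.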